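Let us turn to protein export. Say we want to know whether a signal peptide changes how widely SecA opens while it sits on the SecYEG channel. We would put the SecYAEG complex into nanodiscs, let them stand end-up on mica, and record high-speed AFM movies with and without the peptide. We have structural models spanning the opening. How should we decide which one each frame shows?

A quick histogram of best-correlating models would put frames in the wrong bins. The tip records one line after another while the complex wobbles, so each picture mixes poses. In simulated images of this complex, at a jitter level that may exceed real motion, exact-state accuracy falls by more than half. Most answers stay close, but large errors become much more common.

So we teach a network what wobble looks like. Simulate the transition, cluster it into states, and render clean images with varied tips and poses. Make noisy partners by shifting, tilting and rotating the molecule for every line. Start with caps of 1.2 nm, 5° and 10°, respectively, and make sure they cover your distortion, because accuracy plunges far outside them. Train one network to denoise and classify, minimizing 100 times the mean squared error plus cross-entropy. On images from the same simulator and structures, this largely prevents misassignment.

For our peptide comparison, we subtract stage height, center and crop, count the network's labels, and only then fit orientations to the denoised images.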